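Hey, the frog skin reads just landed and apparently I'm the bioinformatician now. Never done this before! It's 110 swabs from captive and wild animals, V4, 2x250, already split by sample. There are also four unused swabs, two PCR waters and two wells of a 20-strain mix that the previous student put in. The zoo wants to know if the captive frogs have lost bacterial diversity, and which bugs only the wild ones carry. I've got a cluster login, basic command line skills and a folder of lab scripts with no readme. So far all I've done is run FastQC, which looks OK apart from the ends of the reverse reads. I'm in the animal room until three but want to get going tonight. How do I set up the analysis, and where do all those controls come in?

Use QIIME 2 with DADA2, which your cluster may already have, and leave the undocumented scripts aside. Tonight, back up the reads, import all 118 libraries and make a sample sheet listing captive or wild status, species, site, batch and control type.

Remove primers with cutadapt if present, then submit DADA2 as a batch job, truncating at about 220 forward and 160 reverse. Poor reverse ends are normal, and this leaves ample overlap. Check that most reads survive, classify against SILVA and remove chloroplasts and mitochondria.

Look at the mock wells before the frogs, and get the strain list from the previous student. Expect roughly 20 variants, perhaps a few more because gene copies differ. If there are many extras, check for missed chimeras (hybrids of two strains' sequences) and contamination, which would also inflate frog diversity. Don't raise an abundance cutoff just to reach 20: the mock's abundant strains survive cutoffs that could erase rare bacteria only wild frogs carry. Start with a mild filter and apply it throughout.

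The unused swabs reveal handling and extraction contaminants, while the waters reveal PCR contaminants. Use them in decontam's prevalence test rather than deleting everything they contain, since real frog bacteria can leak into blanks.

For the zoo, compare richness and Shannon diversity at equal depth, accounting for species and shared tanks or sites. There's no single right cutoff, so check that your conclusions hold across a few. List bacteria found in several wild frogs but no captives as "not detected in captivity", since sequencing can't prove absence.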